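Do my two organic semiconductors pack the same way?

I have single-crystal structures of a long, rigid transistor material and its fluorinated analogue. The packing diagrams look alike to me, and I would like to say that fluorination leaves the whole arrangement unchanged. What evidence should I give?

People usually quote a 3-D match from XPac or 15 out of 15 from Mercury, but either can hide a difference. XPac may have matched only every other molecule, while Mercury's default cluster may cover one double layer that stacks differently in your two materials.

Run XPac on the common core and confirm that its construct skips nobody's neighbours: every molecule must belong. Then run Mercury's Crystal Packing Similarity with molecular differences allowed and 20 to 30 molecules, checking visually that the cluster leaves the double layer. Make your claim only if both matches are complete.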